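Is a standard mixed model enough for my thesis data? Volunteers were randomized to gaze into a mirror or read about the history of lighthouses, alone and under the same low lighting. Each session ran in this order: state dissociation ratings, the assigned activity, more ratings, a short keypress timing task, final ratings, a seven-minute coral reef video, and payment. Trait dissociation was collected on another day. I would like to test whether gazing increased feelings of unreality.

Ratings like yours arise from a person's usual tendency to dissociate plus whatever they experienced before answering. So the thing to trace is what each group did ahead of each questionnaire.

The reef video caught my eye, because quiet nature footage watched alone in dim light acts as a mild induction. It raises absorption generally, and depersonalization/derealization in people with average or high trait scores. When such a clip serves as the control activity, both groups can drift toward unreality, and a real mirror effect may be hidden.

Your clip, however, came after the final ratings, so it cannot have influenced any of them. Your actual comparison is with factual reading, which seems a better control on the limited evidence available.

So yes, use the standard model. Fit `unreality ~ condition * time * trait + (1 | participant)`, with time as a factor, and compare the groups' changes from the first rating to the second. Score absorption separately, since an article can be engrossing. The video calls for no adjustment.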